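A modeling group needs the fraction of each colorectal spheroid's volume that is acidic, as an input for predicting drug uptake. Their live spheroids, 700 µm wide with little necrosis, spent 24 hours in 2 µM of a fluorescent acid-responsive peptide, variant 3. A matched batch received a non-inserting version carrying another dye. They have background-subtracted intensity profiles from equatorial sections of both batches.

The volume depends on which depths count as acidic, so begin with how the signal forms. For pH-low insertion peptide (pHLIP), intensity at depth d is P(d) = A(d) + S(d), the sum of adsorbed and inserted peptide.

Adsorption moderately brightens the outer 50 µm. Insertion requires acidity, and inserted peptide is probably retained, so S builds throughout the incubation. Delivery alone predicts an inward decline, but by 24 hours accumulation makes the core much brighter than the rim. At roughly 50-100 µm, both terms are small, leaving a trough.

The control, K, reports adsorption alone. Treating the rim as wholly adsorbed signal gives the dye scaling, so one reasonable correction is:

S(d) = P(d) − K(d) × P(rim)/K(rim).

Using 20 µm bins, find the depth b beyond the trough where S rises and K does not. For radius R, the acidic fraction is ((R − b)/R)³. Simply thresholding P could add the rim, which holds over a third of this sphere's volume.

Measure b yourself, since these zones are known from only one line. The fraction carries no numerical pH without independent calibration.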